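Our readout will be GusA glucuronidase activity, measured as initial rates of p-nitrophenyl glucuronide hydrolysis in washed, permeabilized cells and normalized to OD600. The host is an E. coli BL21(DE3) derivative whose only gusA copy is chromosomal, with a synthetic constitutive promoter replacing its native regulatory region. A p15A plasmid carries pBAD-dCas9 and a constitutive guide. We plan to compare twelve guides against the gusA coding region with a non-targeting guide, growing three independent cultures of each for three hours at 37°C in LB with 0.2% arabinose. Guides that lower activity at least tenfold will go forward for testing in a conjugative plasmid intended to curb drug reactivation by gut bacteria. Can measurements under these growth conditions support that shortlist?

A guide that silences gusA stops new enzyme being made, but GusA is stable, and the constitutive promoter will have stocked the cells before induction. Activity per OD600 will therefore fall mainly through dilution by growth. Even a perfect guide needs about 3.3 doublings to give a tenfold drop, so too little growth would make excellent guides look mediocre.

In LB at 37°C, a doubling time of 25 to 30 minutes allows about six doublings in three hours. Allowing half an hour for dCas9 to accumulate leaves about five, which reduces inherited activity to roughly 3% of the control. A guide blocking 95% of synthesis would then read near 8% and pass. Guides right at tenfold repression could narrowly miss, and the very best will bunch together, but that is acceptable for a shortlist. This does require room to grow, since cultures induced at mid-log would slow down before diluting the enzyme enough.

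BL21(DE3) can also consume arabinose, which might weaken induction. However, 2 g/L is enough to build roughly two OD units of cells even as the sole carbon source, so a dilute culture in LB should stay induced for this period. Leaky dCas9 expression would only give working guides a head start.

Could a poor guide pass anyway? A toxic one would slow growth and leave more inherited enzyme, and changes in light scattering are far too small to mimic a tenfold loss. Permeabilization removes differences in substrate uptake, the synthetic promoter removes native regulation, and the non-targeting guide accounts for the general burden of dCas9. A tenfold drop across three cultures should therefore reflect real repression.

These conditions can support your shortlist. Go ahead as planned, starting the induced cultures at an OD600 of about 0.01 to 0.02 so that they keep dividing throughout.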